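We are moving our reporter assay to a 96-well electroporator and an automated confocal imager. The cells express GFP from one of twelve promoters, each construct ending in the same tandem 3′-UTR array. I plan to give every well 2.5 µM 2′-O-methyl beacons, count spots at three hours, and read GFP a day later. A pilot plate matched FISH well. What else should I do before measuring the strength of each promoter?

Run a dose plate first. At 2.5 µM, these beacons may boost the mRNA and protein you are measuring, and FISH on loaded cells would share that bias.

Cover 0.05-5 µM, fix at five hours, and determine where the proportion of FISH spots found by beacons plateaus. In parallel wells, assay mRNA by quantitative RT-PCR and GFP by cytometry at three and 24 hours against buffer-only electroporations. Adopt the lowest plateau concentration that matches those controls. Try 0.4-0.8 µM initially, although your cells and electroporator may shift that window.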